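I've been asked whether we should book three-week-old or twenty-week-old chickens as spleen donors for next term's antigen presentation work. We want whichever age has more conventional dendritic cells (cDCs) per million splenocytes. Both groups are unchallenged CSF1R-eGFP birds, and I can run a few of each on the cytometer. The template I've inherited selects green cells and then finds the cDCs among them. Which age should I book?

I can't rank the ages with that template, because some splenic cDCs in this line show little or no eGFP. I'd miss about a fifth at three weeks. Such cells occur at twenty weeks too, but I can't assume the same share, so the errors needn't cancel. I'll stain for FLT3 and XCR1, plot all live singlets, and count the FLT3-high XCR1-positive cluster in each bird, looking at eGFP only afterwards. I'll book the age with more cells in that whole cluster per million live singlets.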